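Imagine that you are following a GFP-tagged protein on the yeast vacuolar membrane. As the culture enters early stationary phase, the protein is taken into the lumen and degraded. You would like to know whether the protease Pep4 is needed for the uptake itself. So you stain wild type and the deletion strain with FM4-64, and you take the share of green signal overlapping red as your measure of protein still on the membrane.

Now, that calculation assumes that red means vacuole. But the dye starts at the cell surface and has to travel through endosomes. In log phase, you wait half an hour. In these older cells, you should plan on about three hours, and that is for wild type. Remove Pep4, or the lipase Atg15, and the trip is slower again. Many cells still have red surfaces and dots at three hours. Your protein could be sitting on a poorly stained vacuole, and you would score it as having left.

So work out the wait for each strain. Look at the mutant after three, four and five hours, and take the earliest time when red rings reliably match the vacuoles in transmitted light. Keep the cells in their own spent medium, since fresh medium can inhibit the very uptake you are measuring. Then stagger the staining to image everything at one culture age, including wild type given the longer wait.

These timings rest on thin evidence, and waiting longer may fail. If it does, outline vacuoles by transmitted light and report the incompletely stained fraction.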